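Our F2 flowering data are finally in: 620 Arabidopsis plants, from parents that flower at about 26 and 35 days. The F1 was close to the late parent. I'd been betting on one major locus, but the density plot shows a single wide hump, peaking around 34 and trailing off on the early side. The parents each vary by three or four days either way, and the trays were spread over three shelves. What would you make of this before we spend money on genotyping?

Your major locus is still a reasonable bet. With late flowering dominant, you'd expect about 465 plants near 35 days and 155 near 26. If three or four days is the parental SD, those groups blend into a late peak with an early shoulder, much as you describe. If it's the full range, you should see two peaks, so something else is filling the gap.

I'd check these first:

- Shelf differences can shift flowering by days. Plot by shelf and tray, and adjust for any offsets, using parental controls if you included them.
- Default smoothing can hide the smaller peak by filling in a shallow dip, even with plenty of plants. Draw a histogram with one-day bins before calling the distribution unimodal, and try rosette leaf number if you recorded it.
- Additional loci may blur the classes. Fit a two-component mixture and see whether it recovers roughly 1:3 proportions with the parental means and spreads. That would support one locus, though several can mimic it.

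The best cheap genetic test is to grow 16 to 20 F3 offspring from each of about 30 F2s spanning the range, randomised alongside both parents. One locus predicts uniformly early, segregating and uniformly late families, while true-breeding intermediates suggest more.

Freeze tissue now and save seed individually. If you can't wait a generation, sequence pools of the earliest and latest 50 or so plants, chosen within shelves. That should reveal a major locus for little money.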